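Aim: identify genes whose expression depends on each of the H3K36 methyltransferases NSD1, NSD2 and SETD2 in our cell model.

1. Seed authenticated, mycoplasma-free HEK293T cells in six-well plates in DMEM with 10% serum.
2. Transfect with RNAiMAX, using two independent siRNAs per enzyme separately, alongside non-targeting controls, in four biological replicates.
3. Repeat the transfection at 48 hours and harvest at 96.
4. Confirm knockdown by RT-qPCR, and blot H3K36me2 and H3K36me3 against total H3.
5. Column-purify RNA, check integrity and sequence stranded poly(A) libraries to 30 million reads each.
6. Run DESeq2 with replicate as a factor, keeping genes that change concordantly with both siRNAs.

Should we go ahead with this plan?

Over these four days, the cells have to lose the enzyme, then lose its histone mark, and then change transcription. Existing H3K36 methylation disappears partly through demethylation and histone turnover, but substantially through dilution as cells divide. Ninety-six hours is a reasonable window provided they keep growing.

As written, they may not. HEK293T cells double roughly once a day or faster, so a well transfected at a typical 30 to 50% confluence could be full around the second transfection. With no passage scheduled, the cells would spend the last two days crowded, in acidifying medium, with slowing division and probably poorer siRNA delivery. Mark depletion could stall while nutrient and hypoxic stress responses rise. Non-targeting controls would not fully cancel this, because a knockdown that slows growth leaves its cells less crowded at harvest. Both siRNAs could reproduce that difference, letting density-responsive genes pass your concordance filter. Neither RT-qPCR nor good RNA integrity would reveal it.

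The other risks are less troubling. Dilution of siRNA is addressed by the repeat dose, and independent sequences guard against most off-target effects. NSD1 and NSD2 both produce H3K36me2, so one may partly mask loss of the other, but you are asking about dependence on each individually, and the blots will show how far the marks fall. SETD2 loss can affect splicing and cryptic initiation, yet stranded poly(A) sequencing remains suitable for gene-level expression.

I would go ahead with one change: replate at 48 hours, combining this with the second transfection, into fresh medium at densities chosen to leave every condition at roughly 70 to 80% confluence at harvest. Unless you already seed very sparsely, I think overgrowth is likely, and I am fairly confident that the rest of the design is sound.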